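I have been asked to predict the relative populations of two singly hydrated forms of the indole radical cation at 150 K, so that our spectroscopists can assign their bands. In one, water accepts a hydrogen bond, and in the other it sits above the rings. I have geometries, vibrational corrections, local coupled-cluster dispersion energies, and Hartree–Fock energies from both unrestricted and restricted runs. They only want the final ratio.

The ratio goes as exp(−ΔG/RT), and RT is only 0.3 kcal/mol here, so a half-kcal/mol error changes it about fivefold. I need to get the electronic energies right first.

I could reuse the restricted determinant behind the dispersion calculation, but only dispersion needs it. In this scheme, HFLD, unrestricted Hartree–Fock (UHF) is generally more accurate for hydrated aromatic radical cations, despite its weakness in MP2. I cannot count on restricted errors cancelling between sites.

For each form I will calculate E_UHF(complex) − E_UHF(cation) − E_UHF(water), with counterpoise correction, and add dispersion from quasi-restricted orbitals. I will use TightPNO with TCutPNO = 10⁻⁸, because cheap settings blur differences between motifs. Fragment deformation energies and thermal corrections then give ΔG.

Before quoting a ratio, I will inspect ⟨S²⟩ for both complexes and the cation. Only strong contamination, with roughly 0.2 above 0.75 as a warning, would make me consider restricted totals. UHF's advantage rests on limited evidence, so I will also check the gap with DLPNO-CCSD(T).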